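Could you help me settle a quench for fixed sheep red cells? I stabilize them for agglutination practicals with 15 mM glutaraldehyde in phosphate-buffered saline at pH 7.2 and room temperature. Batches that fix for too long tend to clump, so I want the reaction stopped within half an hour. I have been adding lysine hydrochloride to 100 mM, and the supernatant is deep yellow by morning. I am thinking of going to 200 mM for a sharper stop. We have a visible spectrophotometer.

Measure the rate before you double the dose. Every mole of lysine hydrochloride carries a mole of chloride, and added salt appears to slow the reaction with glutaraldehyde. In dilute phosphate, color can form fastest around 50 mM and more slowly at 200 mM than at 20 mM. Your morning color cannot reveal this, because the high doses catch up overnight.

1. Bring the lysine stock to pH 7.2. Set up replicate cell-free tubes of your fixative with 20, 50, 100, 150 and 200 mM lysine hydrochloride. Keep your usual saline and temperature, and check that the pH holds.

2. Add tubes with 50 mM lysine hydrochloride and an extra 150 mM NaCl. If these slow toward the 200 mM tubes, salt is contributing, whether through chloride itself or ionic strength.

3. Read baseline-corrected absorbance at 437 nm every five minutes for 30 minutes, then at one and 24 hours. The liquid must be clear.

4. Call the late absorbance shared by several high doses A∞, and calculate apparent conversion as X(t) = A(t)/A∞. Use that one denominator throughout, since a low dose may never finish.

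5. Pick the dose with the highest X within the time the cells tolerate, counting fixation and quench together. Wash afterward, because a quarter or more of the reaction may remain at half an hour.

6. Confirm on a real batch that cell shape and clumping stop changing after the wash.

Treat 50 mM for 30 minutes only as a starting point. The evidence for it is thin, and your saline may move the optimum. Buying free-base lysine will not help if you neutralize it with hydrochloric acid, which restores the chloride. Finally, color misses colorless adducts, so if timing is critical, assay residual aldehyde directly and let that result decide.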